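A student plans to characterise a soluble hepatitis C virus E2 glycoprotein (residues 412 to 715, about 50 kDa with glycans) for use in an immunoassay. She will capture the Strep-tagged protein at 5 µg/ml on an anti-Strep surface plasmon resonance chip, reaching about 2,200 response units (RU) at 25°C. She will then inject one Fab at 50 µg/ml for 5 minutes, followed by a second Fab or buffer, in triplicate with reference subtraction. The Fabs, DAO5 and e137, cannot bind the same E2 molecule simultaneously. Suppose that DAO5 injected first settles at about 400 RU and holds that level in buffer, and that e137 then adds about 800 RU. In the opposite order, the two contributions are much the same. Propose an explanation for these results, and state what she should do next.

A Fab and this E2 have similar masses, so complete one-to-one binding would give roughly 2,200 RU. DAO5 therefore occupies about 18% of the molecules and e137 about 36%. Since they cannot share a molecule, and neither reduces the other's response, they appear to bind separate populations.

Incomplete saturation could mimic this by leaving free E2 for the second Fab. However, 50 µg/ml is about 1 µM, and DAO5 reaches a plateau and does not dissociate in buffer. Substantial competition would also lower each response when that Fab came second. This explanation is therefore unlikely. Rapid interconversion is unlikely too, because a stably bound Fab would progressively trap the shared pool.

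The step that reference subtraction and replicates cannot examine is capture. The tag collects E2 regardless of folding, including disulfide-scrambled protein and aggregates, which are common in recombinant E2. Only about a fifth of the preparation would need to be non-native to account for the DAO5 signal, and that is quite plausible. The data thus cannot establish that both forms are native conformations. Likewise, the unbound 45% or so could be misfolded or simply inaccessible on the surface.

The likeliest explanation is that the preparation contains at least two antigenically distinct forms that do not exchange appreciably over minutes at 25°C. She should check it by size-exclusion chromatography and non-reducing SDS-PAGE, then separate the forms using each immobilised Fab and test the unbound fractions with both Fabs, CD81 and an independent conformational antibody. Retesting after prolonged incubation, including at 37°C, would show whether the depleted form reappears by slow exchange. If the forms remain distinct, she should use the correctly folded monomeric fraction for the immunoassay and standardise it by binding activity.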